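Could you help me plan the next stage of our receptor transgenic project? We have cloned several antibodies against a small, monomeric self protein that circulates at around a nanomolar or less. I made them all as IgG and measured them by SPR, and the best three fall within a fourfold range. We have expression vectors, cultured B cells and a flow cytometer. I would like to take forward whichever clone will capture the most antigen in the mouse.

Your numbers arise from antigen binding to purified IgG at a sensor surface. In the mouse, capture will depend on immunoglobulin in a B cell membrane, initially IgM. Rankings can change between these forms, even with monomeric antigen and equal expression, so your three leaders are still tied. The evidence comes from few clones, but you can test yours directly.

Put each membrane receptor into B cells, alongside a nonbinder, and use a Fab stain to gate on equal surface levels. Titrate singly biotinylated mouse antigen from its circulating concentration to saturation. Confirm with unlabeled antigen and a noncompeting antibody, keeping washes fast and uniform. After subtracting background, express each signal as a fraction of saturation.

Next, chase labeled antigen with excess unlabeled protein, fit an exponential decay above background, and calculate the half-life as 0.693/koff.

Take forward the clone with the highest occupancy at physiological concentration, supported by retention, whatever its SPR position. Before committing, check calcium flux after low-dose loading and avidin crosslinking, and look for endogenous antigen on cells a week after transfer into your intended strain.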